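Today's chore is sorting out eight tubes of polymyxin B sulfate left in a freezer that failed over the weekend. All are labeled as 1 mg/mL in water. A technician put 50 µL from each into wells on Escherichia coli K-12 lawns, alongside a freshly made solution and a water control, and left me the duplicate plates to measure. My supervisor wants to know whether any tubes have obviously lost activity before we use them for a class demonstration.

I have one loading per tube, so I need to be able to read a small or missing zone as lost activity. When would that reading be unsafe? The case I remember is a hydrophobic peptide applied from an organic solvent. Its zone can be largest at a low dose and absent at a much higher one, so a blank calls for dilutions over several orders of magnitude before any verdict.

Polymyxin B is a peptide with a fatty tail, which makes me pause. But these tubes contain the sulfate salt in water, where it is freely soluble, and it is routinely assayed for potency against standards that give larger zones at larger doses. This is an ordinary soluble antibiotic. I have no reason to search for an upper end to its activity, and I'll read the plates as they stand.

First I'll check that the lawns are even, the water wells have no zone, and the fresh solution has a clear one. A plate that fails any of these gets repeated.

Then I'll measure each zone in two perpendicular directions and average the readings. Polymyxin diffuses slowly in agar, so modest zones won't worry me. The useful comparison is with the fresh solution on the same plate.

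Next I'll subtract that reference diameter from each tube's diameter and see whether the duplicates agree. A tube with no zone, or one smaller on both plates by clearly more than the duplicate scatter, goes in the waste. If the duplicates disagree, I'll replate that tube.

Finally, I'll label the remaining tubes as showing no obvious loss. Diameter changes slowly with dose, so I won't claim an exact potency from this. For a class demonstration, the single-dose comparison is enough.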